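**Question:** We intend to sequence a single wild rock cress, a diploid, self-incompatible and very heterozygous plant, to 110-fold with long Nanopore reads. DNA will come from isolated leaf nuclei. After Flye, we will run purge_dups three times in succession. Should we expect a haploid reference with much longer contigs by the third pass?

**Best answer:** Chloroplast reads are the usual concern with leaves, but isolating nuclei should keep them manageable.

Notice, though, that all your corrections come after the building is over. When rival versions of an input have fragmented a result, subtracting from that result cannot reconnect it.

The plant's two haplotypes will probably split the graph wherever they diverge. Expect fewer duplicates but the same breaks. N50 may rise just because short contigs vanish, which you could mistake for repair.

If the first purge is insufficient, align your reads to the draft with its haplotigs still present, giving each segment one placement. Drop reads belonging to the flagged haplotigs and assemble the remainder anew. Continue, adjusting depth cutoffs each time, until none is flagged. Among rounds that retain BUSCO completeness, take the best compromise between contiguity and duplication, whether or not it is the final one. The evidence comes from a few tunicate assemblies, so measure any gain in your plant against the once-purged draft.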